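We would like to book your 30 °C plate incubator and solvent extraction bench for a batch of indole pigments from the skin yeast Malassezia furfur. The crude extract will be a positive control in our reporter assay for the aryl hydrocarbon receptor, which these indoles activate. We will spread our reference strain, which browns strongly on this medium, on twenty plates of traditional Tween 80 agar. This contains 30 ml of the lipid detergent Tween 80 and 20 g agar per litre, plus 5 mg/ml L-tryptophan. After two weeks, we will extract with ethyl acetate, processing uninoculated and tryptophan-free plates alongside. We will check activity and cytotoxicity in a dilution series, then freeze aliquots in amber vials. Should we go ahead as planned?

Twenty plates at roughly 25 ml each make half a litre of medium, containing about 15 ml of Tween 80 and 2.5 g of tryptophan. Some of that detergent, along with fatty acids the yeast releases from it, will follow the pigments into ethyl acetate, so we may get an oily extract that harms reporter cells at high concentrations. What matters is whether activity appears at lower doses than toxicity. Several Malassezia indoles activate the receptor at nanomolar levels, which should allow considerable dilution. The planned series will locate that window, and the tryptophan-free plates will give us a reasonable guide to what the lipids do alone.

Tryptophan itself could also give a signal, since light and oxidation convert it into receptor agonists, and two weeks at 30 °C allows time for some of that chemistry. The uninoculated plates will undergo the same ageing and extraction, however, so we will see that background. Even a modest contribution would not spoil a positive control, whose job is to activate the reporter reliably.

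We could wonder whether such a sparse medium will yield enough pigment. Tween supplies the lipid this yeast requires, while having tryptophan as the main nitrogen source is what favours pigment formation. At about 24 mM there is ample precursor, and our strain already browns strongly on this recipe. Colour does not measure receptor activity, but we will be testing that directly. Converting only a thousandth of the tryptophan would still give milligrams of indoles, plenty for small assay wells.

Finally, the mixture may vary between preparations, and some components are sensitive to light. Making one batch removes the first concern for as long as it lasts, while frozen aliquots in amber vials limit both light exposure and repeated thawing. We do not need a defined composition for this use.

We are very likely to obtain a usable positive control, and the existing checks cover the plausible difficulties. Let's book the incubator and bench and proceed as planned.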